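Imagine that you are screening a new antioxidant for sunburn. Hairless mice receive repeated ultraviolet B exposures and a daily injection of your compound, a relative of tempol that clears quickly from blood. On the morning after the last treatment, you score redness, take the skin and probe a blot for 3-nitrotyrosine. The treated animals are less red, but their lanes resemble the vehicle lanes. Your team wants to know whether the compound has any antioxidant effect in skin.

Those bands arise when reactive nitrogen species modify tyrosines in many different proteins. Cells also remove modified proteins, so what you see reflects the balance of formation and removal. If removal is fast and inflammation continues, the signal could refill soon after a drug clears.

That explanation is untested, but the rebound does happen with tempol in imiquimod-treated mouse skin. Half an hour after a dose, the signal is down. A day later it is back, although the animals are doing better. So your next-morning blot cannot distinguish an inactive compound from one whose effect has passed.

What should you do? Score redness, give another dose and freeze the skin about 30 minutes later. Treat vehicle mice identically, including the time since irradiation, and space the injections so nobody waits longer. We know little about the time course even for tempol, so pilot an intermediate and a pre-dose group too. Check that irradiation raises the signal, compare drug with vehicle at each time, and always quote the interval with your answer.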